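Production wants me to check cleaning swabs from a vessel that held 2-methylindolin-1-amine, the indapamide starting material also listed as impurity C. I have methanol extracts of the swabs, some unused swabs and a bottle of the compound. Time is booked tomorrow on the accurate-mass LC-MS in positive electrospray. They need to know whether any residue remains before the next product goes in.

I could wrongly clear this vessel by watching only [M+H]⁺, because such an oxidisable amine may turn up mostly two hydrogens short. My working target will be [M+H−2H]⁺ at m/z 147.0917, with 149.1073 as backing that I may lose at trace levels. Residue exposed to air might also contain the aminoindole, whose protonated formula is exactly the same as my target's, so identification hangs on retention time against fresh standard. There is little precedent for this ion choice, so I will test both masses on spiked swabs and keep the more dependable one.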